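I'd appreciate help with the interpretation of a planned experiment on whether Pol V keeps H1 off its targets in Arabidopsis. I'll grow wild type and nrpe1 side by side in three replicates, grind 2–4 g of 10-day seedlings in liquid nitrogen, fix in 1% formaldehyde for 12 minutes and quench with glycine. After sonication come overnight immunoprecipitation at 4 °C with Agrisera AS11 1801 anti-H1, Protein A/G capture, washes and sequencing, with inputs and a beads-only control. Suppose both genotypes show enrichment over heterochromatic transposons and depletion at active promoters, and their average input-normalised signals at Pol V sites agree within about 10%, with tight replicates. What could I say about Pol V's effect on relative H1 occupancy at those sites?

Input-normalised ChIP measures how H1 at a site compares with H1 elsewhere in the genome. If Pol V excluded H1, its targets should gain signal in nrpe1, and because they occupy a small share of the genome, library scaling would not erase that gain.

Antibody cross-reaction could dilute a change, but it would have to supply much of the signal to hide a substantial one. This antibody is raised against plant H1, an abundant chromatin protein, your beads-only control covers nonspecific capture, and heterochromatic enrichment with promoter depletion is the expected H1 distribution. There is no good reason to think another protein dominates these maps.

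You could therefore say that losing Pol V has little or no effect on average relative H1 occupancy at its targets in 10-day seedlings, with the genotypes agreeing within about 10%. Report the nrpe1 to wild-type ratio with its confidence interval across the three replicates. That result argues against Pol V being generally required to keep H1 off those sites.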